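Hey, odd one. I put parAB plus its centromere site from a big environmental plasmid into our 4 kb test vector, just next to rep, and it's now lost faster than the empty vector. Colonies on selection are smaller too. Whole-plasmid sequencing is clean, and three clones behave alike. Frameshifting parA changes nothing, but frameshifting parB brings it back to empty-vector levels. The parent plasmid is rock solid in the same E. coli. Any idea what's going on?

This looks like ParB spreading from the centromere site and silencing rep next door, or obstructing the origin. Copy number would fall, explaining both the faster loss and the small colonies, and it needs ParB but not ParA, just as your frameshifts show. The parent probably keeps its site well away from anything sensitive, and may make less ParB.

To check, compare copy number by qPCR against the parB frameshift, and delete the site while keeping ParB intact. Rescue would argue against plain ParB toxicity.

I'd flank parAB and its site with one symmetric lac operator per side, keeping the origin, rep and marker outside, so bound LacI can block spreading. Put lacIq on the backbone, since host LacI is unlikely to suffice, and omit IPTG. It may not rescue every cassette, so compare retention with a matched empty vector. Spacers are uncertain because ParB can travel several kilobases. Keep the native par promoter and block read-through into it. If that isn't enough, lower parAB expression.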